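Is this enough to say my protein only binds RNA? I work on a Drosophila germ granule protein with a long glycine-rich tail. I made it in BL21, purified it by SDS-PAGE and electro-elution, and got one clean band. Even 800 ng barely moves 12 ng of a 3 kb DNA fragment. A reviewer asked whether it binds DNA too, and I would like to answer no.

Your "no" could be a false negative. Host RNA can follow a protein through boiling SDS and gel purification, unseen by Coomassie, and block DNA binding. Repeat the titration with RNase A/T1-pretreated and mock-treated protein side by side. Add DNA-plus-RNase lanes, as RNase A can cause shifts itself. Believe a negative only if the treated protein is still dissolved and RNA-free by gel and A260/280 (about 0.5–0.7 after removing fragments). Should digestion leave RNA or precipitate your protein, try anion exchange, or wash with urea on a column and refold.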